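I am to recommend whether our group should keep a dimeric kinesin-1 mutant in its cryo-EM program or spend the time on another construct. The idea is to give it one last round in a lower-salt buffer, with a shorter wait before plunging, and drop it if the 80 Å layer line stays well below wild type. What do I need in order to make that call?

I need to know whether the heads are missing or merely disordered, and the line drops in either case. Monomeric N255K looks well covered despite a weak line, but that is an impression from images of one mutant, and I can't assume it holds for dimers.

Before altering anything, I'll align segments from undamaged microtubules and sum matching numbers for the mutant, the wild-type dimer and bare lattice, imaged comparably. Density outside the wall will be my guide. I'll also check, in the same buffer and nucleotide, that the mutant pellets only when microtubules are added. If it binds but the density is low, I'll try diluting about 5- to 10-fold into water before plunging, keeping nucleotide at 2 mM.

Is this certain to work? No. Mobile heads can fade from the sums too, pelleting doesn't measure coverage on a grid, and the benefit of dilution is only anecdotal.

I'll still let the sums decide. Near-wild-type density means we keep the construct and study its disorder at limited resolution, low density with binding means new grids, and low density without binding means we drop it.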